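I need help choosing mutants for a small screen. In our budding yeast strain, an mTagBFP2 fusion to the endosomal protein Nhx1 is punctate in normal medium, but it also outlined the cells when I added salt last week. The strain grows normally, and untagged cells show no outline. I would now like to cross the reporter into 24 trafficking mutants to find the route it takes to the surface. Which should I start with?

Hold the crosses until you have reproduced the salt response with Nhx1-GFP. Fusions of mTagBFP2 to internal yeast proteins often show false plasma membrane signal, present in one experiment and absent in the next. In your screen, any mutant that happened to lack it would look like a transport block. Neither healthy growth nor a dark untagged strain excludes this.

Change only the fluorophore, preserving promoter, linker, terminus and copy number. Moving the blue tag to the other end would leave the suspect in place. Run the blue and green strains side by side, with and without salt, on three or more days, and record each day's proportion of outlined cells separately.

If salt consistently produces outlines with GFP too, choose your mutants and screen with the green reporter. If only the blue strain has outlines, they are probably a tag artifact and give you no route to map. The artifact is known from one laboratory's qualitative observations of unstressed cells, so your response could be real, and this comparison is how to find out.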